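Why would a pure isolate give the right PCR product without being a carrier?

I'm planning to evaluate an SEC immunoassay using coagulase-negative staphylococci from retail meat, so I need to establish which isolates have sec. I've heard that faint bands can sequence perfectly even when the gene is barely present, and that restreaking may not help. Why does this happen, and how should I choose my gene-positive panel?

PCR can make a visible product from template a thousand to millions of times below a carrier's level, and sequencing reveals only its identity. Some traces disappear on restreaking, while qPCR still finds others five passages later.

The template probably lies outside the isolate's own genome. For one strain at least, growth with a carrier or merely its purified DNA yields trace-positive colonies. That suggests DNA from neighbours, but laboratory contamination and rare carrier cells haven't been excluded.

You can sort your panel without knowing the source. Run sec and single-copy tufA qPCRs in duplicate on 100 ng of fresh DNA beside a verified carrier. Require normal tufA amplification and no sec signal from a noncarrier, an extraction blank or water. After normalizing to tufA, accept isolates around or above the carrier's level. Reject those roughly ten or more cycles behind or undetectable, and retest intermediates from several colonies. Finding sec in a genome sequence also works.

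Admit only confirmed carriers to your positive panel, so that correct negative immunoassay results aren't scored as misses.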